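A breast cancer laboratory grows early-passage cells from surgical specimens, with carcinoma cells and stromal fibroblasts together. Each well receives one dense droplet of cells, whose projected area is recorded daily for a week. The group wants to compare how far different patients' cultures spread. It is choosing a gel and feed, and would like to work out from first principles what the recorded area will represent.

Recorded area reflects both cell spreading and movement of the gel. If spreading alone would give area B, and the gel contracts uniformly to a fraction k of its width, the camera records k²B. Losing a fifth of the width thus removes about a third of the area.

One measurement cannot reveal both unknowns, so the design must hold k near one. Collagen I, the obvious additive for promoting invasion, does the opposite. Crowded fibroblasts tug on its fibres and can demolish the gel in around five days. The matrix should therefore be Matrigel only, at 4 mg/mL.

In ordinary serum medium, however, B stays small, so the stimulus must come from the liquid. Collect medium from tumour fibroblasts at 80–90% confluence, centrifuge and filter it, and add an equal volume of complete Endothelial Cell Growth Medium 2. Use this to feed spots of 5,000 cells in 5 µL.

The recipe has only modest support, from head and neck tumours. Check each breast isolate untreated for the whole week, looking for outgrowth and stationary gel margins.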